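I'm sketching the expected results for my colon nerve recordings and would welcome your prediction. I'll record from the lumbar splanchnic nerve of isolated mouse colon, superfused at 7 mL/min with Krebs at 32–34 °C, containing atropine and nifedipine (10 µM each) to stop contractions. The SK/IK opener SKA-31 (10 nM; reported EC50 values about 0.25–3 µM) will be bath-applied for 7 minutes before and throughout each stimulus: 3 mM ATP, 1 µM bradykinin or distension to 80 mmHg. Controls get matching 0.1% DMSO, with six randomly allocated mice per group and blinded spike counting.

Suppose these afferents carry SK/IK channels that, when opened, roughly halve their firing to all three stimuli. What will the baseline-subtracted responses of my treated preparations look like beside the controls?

I'd expect treated and control responses to look essentially the same for ATP, bradykinin and distension, with no halving.

The channels can only reduce firing if the drug opens them, so does enough reach them? At 10 nM, you're 25 times below the lowest EC50 and 300 times below the highest. A simple binding curve gives roughly 0.3–4% of maximal activation, and a steeper curve gives less. If full activation halves firing and the effect scales proportionally, that is a reduction of about 2% at best, which would disappear in the variation among six mice per group. The drug also has to diffuse into the colon wall, so the endings may see even less after seven minutes. Longer exposure would only bring them closer to the same inadequate concentration.

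A negative result would therefore say nothing about these channels. Check whether you meant 10 µM, and try a series such as 1, 10 and 100 µM, keeping DMSO matched at 0.1%.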